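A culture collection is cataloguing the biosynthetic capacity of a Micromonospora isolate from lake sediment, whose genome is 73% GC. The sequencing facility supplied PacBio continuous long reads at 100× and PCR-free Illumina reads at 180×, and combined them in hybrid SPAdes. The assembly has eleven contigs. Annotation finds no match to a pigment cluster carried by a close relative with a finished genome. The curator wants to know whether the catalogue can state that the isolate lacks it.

That entry needs an independent assembly of the long reads. Hybrid SPAdes builds its graph from short reads and uses long reads, whether PacBio or nanopore, mainly to find paths through it. At extreme GC, whole clusters can be poorly represented in that graph and stay missing, despite deep PCR-free sequencing and a low contig count. Above 70% GC, the loss can reach a tenth of the genome or more.

1. Assemble the PacBio reads alone, for example with Canu. Repeat with subsamples to see whether size and contiguity have levelled off.
2. Polish with the Illumina reads, for example with Pilon, because indels can hide clusters or create false calls. Distrust frameshifts wherever short reads do not map uniquely.
3. Calculate the size excess as (long-read length − hybrid length) / hybrid length. Align the assemblies, discounting contaminants and duplicated contig ends. Extra sequence with normal PacBio depth and little Illumina depth suggests library bias.
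4. Annotate both, since either can miss a cluster. Match clusters by nucleotide alignment, which tolerates frameshifts, and flag those that are split or at contig ends before counting.
5. Map the raw PacBio reads to the relative's genome. Coverage throughout the pigment cluster indicates presence. No cluster-specific coverage, ideally with reads joining its flanks, supports absence.
6. Enter "absent" only if the long-read assembly and raw reads both support it. If the matter is unresolved, enter "not detected in this assembly" and name the assembler.

The evidence for large losses is thin and rests on older nanopore data. Results also vary between laboratories, and hybrids can be nearly complete at about 30–68% GC. Steps 3–5 show whether this particular isolate is affected.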